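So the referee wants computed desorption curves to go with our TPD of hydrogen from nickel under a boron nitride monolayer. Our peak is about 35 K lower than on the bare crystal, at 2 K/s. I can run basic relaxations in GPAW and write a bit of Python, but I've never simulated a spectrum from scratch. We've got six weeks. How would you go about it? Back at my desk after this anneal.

I'd integrate the Polanyi-Wigner rate equation using DFT desorption energies, which fits comfortably into six weeks. With equal prefactors, 35 K implies roughly 0.1 eV per H2, so aim to reproduce the shift rather than absolute temperatures.

- Spend two weeks on energies. Assuming Ni(111), use a four layer 2 by 2 slab with commensurate BN, spin polarization, PBE-D3, a 500 eV cutoff and 6 by 6 k-points. Relax one to four hydrogens with and without BN, leaving the sheet free and trying both contact and lifted heights.
- In week three, add zero-point corrections and fit differential desorption energies per H2 against coverage. These approximate the barriers if adsorption is barely activated.
- In week four, solve `dθ/dT = -(ν/β) * θ**2 * exp(-E(θ)/(kB*T))` with SciPy's `solve_ivp`, using β = 2 K/s, your measured initial coverages and ν = 1e13 per second. Plot `-β * dθ/dT` over the data.

Keep the remainder for writing, trying a second dispersion treatment and varying ν tenfold each way. Write the solver first and test it on bare nickel, matching coverage carefully, since higher coverage alone lowers a second order peak.

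If the covered peak's shape won't fit, escape through edges or defects may be limiting, so add a diffusion step. Kinetic Monte Carlo is only worthwhile if ordering or islands matter.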